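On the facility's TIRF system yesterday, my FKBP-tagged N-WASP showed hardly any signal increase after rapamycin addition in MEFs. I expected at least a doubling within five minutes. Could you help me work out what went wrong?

My best guess is that too little FRB anchor reached the plasma membrane, since MEFs often cotransfect poorly. Check for a clear membrane signal, try two or three times more anchor than N-WASP plasmid, and choose cells with dim, cytosolic N-WASP.

Next, suspect the rapamycin or its mixing. Dilute a fresh aliquot in warm medium and add a generous volume to reach 100 to 500 nM. Alternatively, the illumination may penetrate too deeply, hiding recruitment behind cytosolic fluorescence. Increase the angle and use focus lock.

To distinguish these, run plain fluorescent FKBP with your anchor. If it recruits by confocal only, adjust the TIRF. If it fails on both, check the anchor and drug. If only N-WASP fails, move the tag or lengthen the linker. Less likely, actin is holding it back, which you can test by adding 500 nM latrunculin A with the rapamycin for 15 to 20 minutes to see whether that frees it to move.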